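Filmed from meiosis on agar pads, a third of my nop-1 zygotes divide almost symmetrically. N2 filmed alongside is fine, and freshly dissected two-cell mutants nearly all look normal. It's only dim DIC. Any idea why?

My best bet is that the coverslip is compressing them while they establish polarity. N2 generally copes, but nop-1 zygotes have weak cortical flow and depend on the backup PAR-2 pathway to polarize, so even a gentle mount may tip them. During meiosis, the unfinished eggshell also leaves them sensitive to pressure and osmolarity. Your dissected two-cell embryos passed both stages safely inside the mother.

Not every weak polarity mutant need be sensitive, so test yours. Film meiotic mutants in a hanging drop of Shelton's growth medium, alongside meiotic and late zygotes on your usual pads, about 15 each. Late means the maternal pronucleus is already migrating, or further on, when the coverslip lands. Two visible pronuclei aren't enough, and don't let younger ones mature on the slide. If only the early pad group divides symmetrically, it's the mount. You can then score division using that cutoff for both strains, or switch to drops or 30 µm spacer beads to film from meiosis, checking that the gap clears the embryo and that results match the late group.

If the drop fails too, check that the stage is near 20°C and clear away carcasses and bacteria, which consume oxygen. Filming in utero is the fallback. Dim DIC is unlikely to matter.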